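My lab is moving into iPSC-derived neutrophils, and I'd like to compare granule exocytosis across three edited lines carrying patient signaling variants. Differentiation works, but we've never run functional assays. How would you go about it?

I'd use a plate-based flow assay for CD63 and CD66b, paired with MPO release, and establish it in the unedited parental line alongside fresh blood neutrophils before testing any variants.

1. Fix the harvest day. Check cytospins, viability, CD11b, CD15, CD16 and CD66b over several days, because a variant that delays maturation can masquerade as an exocytosis defect.
2. Wash out cytokines and rest the cells for 30 minutes at 37°C. Use 100,000 per well in 100 µL HBSS with calcium, magnesium, 10 mM HEPES and 0.1% BSA.
3. For primary granules (CD63), give 5 µg/mL cytochalasin B for 5 minutes, then 1 µM fMLP for 15 minutes. Use fMLP alone for CD66b and CD11b, which mobilize more easily. Include matched DMSO and cytochalasin-only controls for every line.
4. Add 1 µM ionomycin and 100 nM PMA as separate receptor bypass controls. PMA is mainly useful for CD66b and CD11b.
5. Stop on ice, spin and save the supernatants. Stain cold with Fc block, a viability dye and CD15 for gating, then fix. Fixing first can expose intracellular CD63.
6. Measure release by MPO ELISA as a percentage of total content in a detergent lysate, which corrects for differences in granule loading. Pilot dilutions from 1:10 to 1:1,000. Rank primary granule release on MPO until you know CD63 tracks it in your lines. CD63 also travels on other vesicles, so it may understate the block more for one variant than another.

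Once that works, run fMLP from 1 nM to 1 µM, as a maximal dose can hide shifts in sensitivity. Aim for two clones per variant and at least three independent differentiations, each with its isogenic control. Compare stimulated minus baseline values for MPO and median fluorescence, treating differentiation as the replicate and batch as a blocking factor. Use each line's own baseline and show it too, since kinase signaling defects can lower resting CD63 and mimic a weaker response.

Match the stimulus to your variants. Immobilized immune complexes are better for Fc receptor or SYK pathway variants, which fMLP could miss. If fMLP responses are weak but ionomycin works, check FPR1 and try priming with 10 ng/mL TNF for 15 minutes. Check lactoferrin content early as well, since iPSC-derived neutrophils can have poorly developed specific granules.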